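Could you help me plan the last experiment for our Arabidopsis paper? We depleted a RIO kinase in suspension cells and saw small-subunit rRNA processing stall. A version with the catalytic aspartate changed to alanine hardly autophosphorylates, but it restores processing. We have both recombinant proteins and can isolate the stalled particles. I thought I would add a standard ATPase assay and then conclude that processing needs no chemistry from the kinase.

An enzyme that splits one ATP and retains the products can look inactive in both autophosphorylation and standard ATPase assays, yet still mature its particle. Your rescue therefore argues only against repeated turnover.

Instead, give particle-bound mutant limiting alpha-labelled ATP, denature everything, and measure total ADP against a kinase-free control. Then test both proteins on stalled particles with buffer, 1 mM ATP or 1 mM AMP-PNP for an hour, scoring mature/(mature + precursor). Rest your claim on the non-hydrolysable analogue: stimulation suggests binding suffices, while failure may just mean poor mimicry.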